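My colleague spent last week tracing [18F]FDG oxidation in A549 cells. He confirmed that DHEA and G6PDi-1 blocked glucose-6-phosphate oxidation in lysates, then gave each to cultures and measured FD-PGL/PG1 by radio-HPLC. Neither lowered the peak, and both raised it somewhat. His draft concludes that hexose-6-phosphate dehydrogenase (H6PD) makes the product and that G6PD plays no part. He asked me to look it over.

The conclusion does not follow, because his inhibitors were validated on a different substrate. Both can drive FDG uptake and this product upwards even when knockdowns show that it depends mainly on G6PD and scarcely on H6PD. Their agreement therefore settles nothing. He should deplete each enzyme individually, verify both by immunoblot, relabel the cells and see which depletion shrinks the peak. He should also compare drug and vehicle in lysates supplied with FDG-6-phosphate. The small literature points both ways, which makes checking A549 directly essential.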